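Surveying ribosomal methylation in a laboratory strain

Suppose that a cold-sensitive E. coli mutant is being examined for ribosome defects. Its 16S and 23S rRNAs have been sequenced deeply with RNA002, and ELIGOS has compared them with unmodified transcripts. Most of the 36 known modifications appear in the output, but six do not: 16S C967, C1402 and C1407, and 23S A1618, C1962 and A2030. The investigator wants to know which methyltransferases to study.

Listing six losses would overstate the evidence, because an absence counts only where wild type gives a call. This workflow normally misses the first five sites, so record them as undetermined. It normally detects A2030, even though A1618 is also m6A. Reduced RlmJ methylation is therefore the one candidate. Since laboratories report mixed results, verify the pattern in an identically processed parent. Then compare A2030 error rates in mutant, parent and unmodified transcript, and confirm any fall towards the transcript's rate with a site-specific assay such as SELECT.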